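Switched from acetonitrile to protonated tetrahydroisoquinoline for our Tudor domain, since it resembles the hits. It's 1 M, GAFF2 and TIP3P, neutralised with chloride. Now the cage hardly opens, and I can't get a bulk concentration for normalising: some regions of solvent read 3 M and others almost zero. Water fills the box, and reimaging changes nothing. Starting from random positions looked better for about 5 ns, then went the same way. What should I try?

Add a repulsion between the probes, because they are almost certainly aggregating. Their rings pack together while chloride screens the charge, leaving no uniform bulk to normalise against. Clustering may also deprive the cage of the free probe that holds it open.

Inspect the contacts first. If the rings are stacked, hold an uncharged dummy atom at each aromatic ring centre. Start with a dummy pair Lennard-Jones Rmin of 12 Å (Rmin/2 = 6 Å in Amber files) and ε of 0.0001 kcal/mol. Zero its terms with all other types using ParmEd's changeLJPair, or it will also repel water and the cage. If chloride bridges the ammonium groups instead, check that your ion parameters match TIP3P, as with the corresponding Joung-Cheatham set.

The repulsion can stop probes sharing a pocket, so if that matters, try 0.05, 0.1 and 0.2 M without it. Either way, run protein-free boxes for 50 to 100 ns each. Take the highest concentration at which clusters stay small and transient, and time-averaged regional concentrations agree. Then run about five fresh protein replicas of 200 ns, leaving the old trajectories out of your maps.

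The cage may still stay shut, since acetonitrile can enter gaps that a bulky cation cannot. In that case, start from open frames of your acetonitrile runs, or combine about 5% acetonitrile with the dispersed probe. Seeded runs show whether the probe stabilises the open cage, but not how often it opens. Tetramethylammonium is a good fallback for mapping cation recognition without stacking.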